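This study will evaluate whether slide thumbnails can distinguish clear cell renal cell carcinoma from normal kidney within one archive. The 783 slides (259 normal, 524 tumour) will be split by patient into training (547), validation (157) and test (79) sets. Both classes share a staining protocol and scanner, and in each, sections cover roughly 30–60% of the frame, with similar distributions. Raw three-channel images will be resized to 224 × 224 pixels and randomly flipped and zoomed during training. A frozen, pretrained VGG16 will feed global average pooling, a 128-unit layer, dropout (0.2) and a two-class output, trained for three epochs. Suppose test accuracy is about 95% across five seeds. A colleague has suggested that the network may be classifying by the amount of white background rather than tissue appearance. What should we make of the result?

Let's start with what the network has to beat. Calling everything tumour scores 524 out of 783, or about 67%, while 95% means roughly 75 of our 79 test slides are correct. Splitting by patient prevents recognition of the same person's tissue, and the shared stain and scanner remove the obvious technical cues.

Now let's take the background idea seriously. Global average pooling does retain information about how much of the frame is tissue, so the network could use it. But to get us from 67% to 95%, coverage would have to separate the classes almost completely. We have roughly 30–60% coverage in both, with similar distributions, so it offers next to no predictive information. Random zooming weakens it further. Meanwhile, we have a good biological signal at thumbnail scale: clear cell tumours tend to be pale and heterogeneous, whereas normal kidney is more uniformly eosinophilic and organised. Pretrained colour and texture features can readily capture that.

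We should also size up the precision. Five seeds show that training is stable, but they reuse the same 79 slides, so our rough 95% confidence interval remains about 88–98%. Even its lower end is far above the baseline.

We can therefore take the result as good evidence that thumbnails distinguish clear cell carcinoma from normal kidney within this archive, at about 95% accuracy, most likely through tissue appearance. The amount of white background is not a credible explanation here.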